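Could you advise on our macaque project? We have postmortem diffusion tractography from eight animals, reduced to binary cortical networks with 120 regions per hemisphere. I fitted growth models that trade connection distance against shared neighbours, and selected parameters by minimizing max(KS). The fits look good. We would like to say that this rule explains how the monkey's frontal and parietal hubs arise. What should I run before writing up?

Measure long-edge recovery and hub placement directly. Bin edges by length, and in each bin divide the number shared by model and animal by the number in the animal. Add each bin's fraction of false model edges, and the Spearman correlation of regional degrees. Compare these with animal-to-animal values at matched density.

In human networks, max(KS) mainly rewards short-range structure. Relocating short edges disturbs clustering strongly, whereas relocating long ones costs less despite doing more to shift hubs. Your good fits could thus have their hubs in the wrong lobes.

That behaviour has not been established here for macaques, and the human cutoffs of 30 and 90 mm will not transfer to a smaller brain. Choose bins from your own length distribution, then calibrate. Replace an animal's edges progressively with absent edges of similar length, moving each only once. Do this in ascending, descending and random length order, about 30 times each, following the four KS components and degree correlation.

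Claim an explanation of hubs only if both max(KS) and degree correlation reach the between-animal range.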